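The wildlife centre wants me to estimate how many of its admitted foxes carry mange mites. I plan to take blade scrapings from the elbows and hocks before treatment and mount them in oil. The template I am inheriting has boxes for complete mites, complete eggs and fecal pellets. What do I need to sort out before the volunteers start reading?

Scrapings can hold mite or shell fragments with nothing intact, as about a third of human slides with scabies material do. My own guess is that blades chop mites and hatching leaves shells. Foxes needn't match that fraction, but without pellets our template would call any such slide negative. Fragment boxes are easy to add, though whether they'd improve on our volunteers is another matter. I'll define the pieces and have consecutive slides reread blind, up to about forty routine positives. If negatives hold fragments that two readers accept, I'll record those separately as positives and give both rates.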